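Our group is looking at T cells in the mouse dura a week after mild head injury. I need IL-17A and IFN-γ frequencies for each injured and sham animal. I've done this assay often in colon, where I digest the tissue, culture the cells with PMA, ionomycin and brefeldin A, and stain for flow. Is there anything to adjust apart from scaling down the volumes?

Yes, for dura the stimulation should come before the digestion. Culture each membrane in one piece with those three reagents for four hours at 37°C, and then give it half an hour in collagenase D and DNase I before staining. Your colon sequence is reported to kill considerably more dural cells, and one mouse provides so few that the added noise could hide an injury effect. The evidence is thin, coming from one group without figures, so test both orders on a few matched animals and count the surviving T cells.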